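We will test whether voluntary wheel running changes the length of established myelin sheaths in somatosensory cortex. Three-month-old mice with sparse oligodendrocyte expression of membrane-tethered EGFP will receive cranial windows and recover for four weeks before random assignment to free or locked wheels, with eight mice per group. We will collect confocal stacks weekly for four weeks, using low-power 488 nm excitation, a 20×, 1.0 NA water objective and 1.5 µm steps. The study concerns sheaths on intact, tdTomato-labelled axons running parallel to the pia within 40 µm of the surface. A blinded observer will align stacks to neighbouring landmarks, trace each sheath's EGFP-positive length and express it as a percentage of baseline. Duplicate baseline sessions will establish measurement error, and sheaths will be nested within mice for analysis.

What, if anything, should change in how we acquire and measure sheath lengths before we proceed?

The restriction to sheaths within 40 µm of the surface settles the main question about acquisition. Confocal imaging at 488 nm loses contrast quickly in scattering cortex, and a deeper study would need two-photon excitation. Through a clear window at this depth, however, a 1.0 NA water objective should resolve the ends of sparsely labelled sheaths well. Low power and weekly sessions make cumulative bleaching or injury unlikely, and four weeks of recovery should allow most of the surgical response to subside before randomisation.

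The 1.5 µm step would be a concern for steeply inclined sheaths, whose endpoints would be located mainly along the poorly resolved optical axis. These axons run parallel to the pia, so their length lies almost entirely in the image plane. Finer steps would add exposure and time for little gain.

I also considered whether a change in fluorescence could pass for a change in length. Membrane-tethered EGFP outlines the sheath to its ends, so it is much less vulnerable to redistribution of cytoplasm than a soluble label would be. It does not demonstrate compaction, but the authors ask only about length. Sparse expression limits confusion between adjoining sheaths, while the tdTomato signal helps distinguish retraction from axon loss or a local loss of image quality.

Running could alter vessel calibre or slightly distort the tissue, and head position will vary between sessions. Alignment to neighbouring landmarks addresses these risks, and blinding keeps any tracing judgement from favouring one group. Percentages can magnify errors in short sheaths, but the duplicate baselines will show how large those errors are. The locked-wheel group accounts for ordinary remodelling with age, and nesting sheaths within mice avoids overstating the sample size. Established sheaths may change only slightly in four weeks, and the measured error will let readers judge how small an effect could have been seen.

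I am reasonably confident that these methods will measure what the authors intend in the superficial population they have defined. I recommend proceeding with acquisition and measurement as proposed.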